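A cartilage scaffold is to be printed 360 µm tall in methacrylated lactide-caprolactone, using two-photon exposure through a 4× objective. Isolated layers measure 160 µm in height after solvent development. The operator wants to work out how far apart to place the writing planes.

Begin with the focus. A low-aperture objective exposes an elongated volume whose dose fades towards both ends. One developed layer has height h, so N layers spaced s apart span

H = (N − 1)s + h.

Three layers 100 µm apart would thus give 360 µm, provided their joints withstand the solvent.

Now suppose only a central thickness c crosslinks strongly. Contact requires s < h, but sound joints require s ≤ c. Between c and h, overlapping layers can shrink, warp or wash away. This picture is inferred, but the practical gap can be roughly fivefold, depending on resin and optics.

Because h does not reveal c, the limit must come from stacks. Write blocks 360 µm tall at spacings of 5, 10, 20 and onward to 100 µm, across exposures that single layers survive. Use production hatching, substrate and development. Measure each from the side and calculate R = measured height/design height. Select the largest s that consistently preserves shape with R near 1.

A greater dose can increase height without securing the joints. Since writing time scales roughly as 1/(s × speed), and s is now capped, shorten the job by scanning faster, as far as block survival allows.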